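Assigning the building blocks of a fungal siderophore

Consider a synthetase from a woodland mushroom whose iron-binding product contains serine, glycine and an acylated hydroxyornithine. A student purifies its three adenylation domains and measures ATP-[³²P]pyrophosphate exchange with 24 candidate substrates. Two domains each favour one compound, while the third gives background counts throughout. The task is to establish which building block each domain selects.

Keep the two clear profiles, and rescreen the third domain by hydroxylamine trapping before altering the construct or panel. Label enters ATP only through reverse adenylation, so an effectively irreversible enzyme appears dead. Trapping requires only that the adenylate forms. Evidence for this failure is limited, and a positive result does not prove irreversibility, because trapping also uses more enzyme and time.

1. For every candidate, prepare 300 µL containing 10 µM domain, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, all at pH 8. Include a no-enzyme blank for each, plus a no-amino-acid control.
2. Hold the tubes at 30 °C for 16 hours.
3. Stop with 300 µL of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. Pellet the precipitate and read the supernatant at 540 nm.
4. Subtract the blanks. Acylated hydroxyornithine colours iron unaided, so examine it by mass spectrometry instead.
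5. Calculate relative activity as 100 × net signal / highest net signal, separately for each domain and assay. Provisionally accept the leading substrate if it clearly exceeds the no-amino-acid control. Endpoints provide only rankings, so separate close contenders by initial rates.
6. Incubate that substrate, ATP and magnesium with a construct that includes the cognate phosphopantetheinylated thiolation domain. Its intact mass should rise by n × (amino acid mass − 18.01 Da) for n attached residues.
7. Although n is usually one, plentiful substrate lets some modules attach several residues, concealing the expected peak. If multiples appear, repeat with about two equivalents each of amino acid and ATP.
8. Reconcile the assignments with the siderophore's composition, allowing for one domain supplying several positions.

Only when both screens are negative should suspicion turn to an absent substrate, misfolding or poor boundaries. Including the upstream condensation domain may then improve stability.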